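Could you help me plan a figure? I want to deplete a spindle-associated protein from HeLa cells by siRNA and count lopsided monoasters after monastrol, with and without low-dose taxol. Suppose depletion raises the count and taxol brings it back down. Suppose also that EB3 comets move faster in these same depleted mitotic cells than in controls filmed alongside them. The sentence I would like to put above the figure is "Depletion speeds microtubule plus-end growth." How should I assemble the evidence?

Your sentence is supported, and you can read the monoasters in the usual way.

Trouble arises when taxol-rescued asymmetry alone is used to decide that a protein restrains assembly. DRG1 promotes assembly, yet removing it from HeLa cells gives that very phenotype. Results differ between labs, so the speed interpretation should be checked in one's own cells by comparing EB3 comets with and without depletion. You have that comparison, and your claim concerns only what depletion does to speed.

I would build the figure as follows.

1. Lead with the comet speeds from depleted and control mitotic cells. EB3 marks growing plus ends, so this panel measures exactly what your heading states and carries most of the argument.
2. Summarise speed for each cell and show the independent experiments separately. Many comets from a single cell are not independent replicates.
3. Show the knockdown, so that readers can see the protein was depleted under the conditions used for filming and scoring.
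4. For the monoaster panel, give control and depleted cells 70 µM monastrol for three hours, each with and without 2 nM taxol.
5. Fix and stain the cells, code the slides, and score all four groups by the same criteria. Plot asymmetric monoasters as a fraction of all monoasters scored.
6. Describe the asymmetry and its rescue as consistent with the faster growth measured in the first panel.

Keep depletion as the subject of the claim in the legend too. Saying that the protein itself inhibits assembly would be a different statement, requiring independent biochemical and cellular evidence. Your present statement needs no purified protein, cold-stability test or regrowth series.

Go ahead with "Depletion speeds microtubule plus-end growth" as your heading.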